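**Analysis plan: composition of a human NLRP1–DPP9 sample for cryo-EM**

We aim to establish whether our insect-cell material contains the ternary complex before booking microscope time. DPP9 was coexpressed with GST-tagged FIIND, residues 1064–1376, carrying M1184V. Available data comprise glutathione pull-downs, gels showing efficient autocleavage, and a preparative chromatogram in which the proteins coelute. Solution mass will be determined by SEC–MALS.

The usual first move would be to accept cleavage plus coelution as proof of assembly. However, cleaved FIIND scarcely releases the additional UPA required, and its weak binary complex dissociates during SEC–MALS.

We will therefore also coexpress SUMO–UPA, fused directly at residue 1213, and analyze preparations with and without it at 0.5–1 mg/ml. A separately fitted leading peak of 250–265 kDa will support ternary assembly, while 190–200 kDa will indicate DPP9 dimer. Because other laboratories' findings vary, we will proceed only after confirming that the heavier species depends on added UPA.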